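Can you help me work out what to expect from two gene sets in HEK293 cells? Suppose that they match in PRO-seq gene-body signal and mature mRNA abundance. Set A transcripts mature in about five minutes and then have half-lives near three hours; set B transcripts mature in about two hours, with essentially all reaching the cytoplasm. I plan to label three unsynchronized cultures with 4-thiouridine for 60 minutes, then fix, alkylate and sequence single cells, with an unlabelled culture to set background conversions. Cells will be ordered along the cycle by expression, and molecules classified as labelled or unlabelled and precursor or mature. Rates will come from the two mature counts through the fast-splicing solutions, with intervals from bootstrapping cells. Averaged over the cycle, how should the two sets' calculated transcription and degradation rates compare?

Let's establish the true rates first. Assuming similar elongation speeds, matching PRO-seq means matching synthesis. With essentially no precursor loss and equal mature abundance, both sets must have mature half-lives near three hours.

What does our readout respond to? A labelled mature molecule must be both transcribed and processed within the hour. The fast-splicing approximation is harmless for a five-minute delay, but B's delay is twice the pulse. Most of its label remains in precursors we ignore, while older, unlabelled precursors keep replenishing its mature pool. That looks just like slow turnover.

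With first-order maturation, we get roughly 19% of mature molecules labelled for A and 4.5% for B. The fit turns these into degradation rates of about 0.21 and 0.047 per hour, then multiplies by the same abundance to obtain transcription. Neither cycle averaging nor bootstrapping removes this bias.

So A should come out about right, while B's calculated transcription and degradation will both be roughly four to five times too low, with an apparent half-life near 15 hours despite no true difference. A fixed two-hour delay would make the gap larger still. We should fit a finite maturation rate using the precursor counts, ideally adding a longer pulse.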